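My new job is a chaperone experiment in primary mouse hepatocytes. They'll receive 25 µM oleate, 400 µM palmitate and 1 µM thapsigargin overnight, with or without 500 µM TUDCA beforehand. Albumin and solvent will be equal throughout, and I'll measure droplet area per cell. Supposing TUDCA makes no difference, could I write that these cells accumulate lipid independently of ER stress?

Carrier effects would be most people's first objection, but every well has the same albumin and solvent.

What bothers me is that I'd be ruling out one cause while supplying another in abundance. If the abundant one can keep a measurement high, removing the other changes little, even when it really contributes.

Here the fat may fill droplets whether or not TUDCA relieves the stress from thapsigargin. In human iPSC-derived hepatocytes, this TUDCA dose lowers lipid at 0–50 µM palmitate but does essentially nothing at 200 µM. Lipid from the fatty acids alone probably explains part of that, and the rest is unsettled. For mouse cells I can only suspect masking, but at twice that load my claim could easily rest on a false negative.

To find out, I'll run 0, 50, 100, 200 and 400 µM palmitate with constant oleate, crossing each with thapsigargin and TUDCA. Matched fatty-acid-only wells will show where thapsigargin clearly adds lipid, and I'll judge rescue at the lowest such load. Before interpreting any flat result, I'll also require TUDCA to lower CHOP and spliced XBP1 at about 4 hours.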